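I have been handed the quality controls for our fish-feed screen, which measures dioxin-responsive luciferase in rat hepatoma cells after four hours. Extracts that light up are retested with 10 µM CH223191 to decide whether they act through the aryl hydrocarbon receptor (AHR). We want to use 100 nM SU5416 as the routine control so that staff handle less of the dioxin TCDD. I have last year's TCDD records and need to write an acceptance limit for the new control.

These readings arise when a ligand activates AHR, which pairs with ARNT and drives luciferase transcription. How much CH223191 lowers them depends on the ligand, so I cannot reuse the TCDD limit. SU5416 needs both proteins but largely escapes this antagonist in short hepatoma assays. Even with a hundredfold excess, I should expect nearly the full SU5416 signal. Demanding a large drop could fail perfectly good plates.

That evidence is narrow and findings differ between labs, so I will check our rat line. After establishing timing and dose response, I will titrate CH223191 against 100 nM SU5416 and 1 nM TCDD side by side. Then I will vary SU5416, going below its EC50, with and without 10 µM antagonist. For each pair, the fraction remaining is (combination − antagonist alone) / (agonist alone − vehicle).

For now, TCDD stays as our blockade control. An extract that resists inhibition could also contain a true agonist, so I will compare it in AHR-deficient and matched wild-type cells before calling it receptor-independent.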